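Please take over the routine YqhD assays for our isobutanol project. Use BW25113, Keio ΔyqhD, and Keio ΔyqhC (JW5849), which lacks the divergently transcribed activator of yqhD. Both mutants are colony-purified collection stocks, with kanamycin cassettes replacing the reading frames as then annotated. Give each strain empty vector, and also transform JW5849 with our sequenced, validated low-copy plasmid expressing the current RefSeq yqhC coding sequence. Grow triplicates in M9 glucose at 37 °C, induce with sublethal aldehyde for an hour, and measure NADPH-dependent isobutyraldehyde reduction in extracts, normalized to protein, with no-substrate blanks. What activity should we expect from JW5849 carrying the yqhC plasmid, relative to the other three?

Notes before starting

The easy forecast is high activity in induced BW25113, low activity in both mutants, and rescue by the plasmid. Rescue requires both working YqhC and an intact target for it on the chromosome, so I need to be satisfied about each.

Could the hour of induction mislead me? Cells reduce the aldehyde and some may evaporate, so the signal could fade before harvest. But YqhD protein should outlast its transcript, and wild type faces the same conditions. A validated low-copy plasmid is also unlikely to be lost from much of the population over this growth. Other reductases, such as YahK and Ahr, will consume NADPH with isobutyraldehyde, and no-substrate blanks won't remove that. They raise the floor, which ΔyqhD measures for me, without reordering the strains.

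The target worries me more. The cassette replaced yqhC as it was then annotated, whereas the plasmid carries today's coding sequence. These genes face away from each other across a short gap containing the yqhD promoter and YqhC binding site. As I understand it, the older yqhC start lay further upstream, towards yqhD. A deletion drawn from that start could remove the binding site or promoter along with the activator. Sequencing the plasmid and purifying colonies say nothing about this, and no amount of YqhC supplied in trans can replace missing DNA beside yqhD. Stray transcription from the cassette might give some expression, but it wouldn't restore aldehyde induction.

I therefore expect little or no rescue. JW5849 with the yqhC plasmid should resemble JW5849 with empty vector, near the ΔyqhD background and well below induced BW25113. I put that at roughly two chances in three, since I haven't seen the exact deletion endpoint. My one precaution will be to map the JW5849 cassette junction against the current yqhD promoter and binding site before growing cultures, so that a flat result doesn't get blamed on a good plasmid.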